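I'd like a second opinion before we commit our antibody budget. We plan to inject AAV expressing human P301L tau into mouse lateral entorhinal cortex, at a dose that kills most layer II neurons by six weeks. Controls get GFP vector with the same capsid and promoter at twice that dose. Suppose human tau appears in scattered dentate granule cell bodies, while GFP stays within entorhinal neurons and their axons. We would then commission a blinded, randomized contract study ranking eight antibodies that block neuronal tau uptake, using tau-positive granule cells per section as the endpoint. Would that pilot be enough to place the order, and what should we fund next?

Granule cells receive input from entorhinal layer II, so human tau in their cell bodies fits protein transfer. The alternative is that they acquired vector and made the tau themselves. Your GFP control, with the same capsid and promoter at twice the dose, argues well against simple injection spillover, and against routine vector transport through healthy neurons.

However, the arms differ in another way, because the tau vector kills most of the donor neurons. Degenerating cells and terminals could release vector particles, genomes or transcripts, and the accompanying injury could alter their uptake or expression in the dentate. A higher dose of GFP in surviving neurons tests none of that. Only a little transferred vector would be needed to produce scattered positive cells.

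This matters for your screen because antibodies that block tau uptake would not lower a count driven by local expression. All eight could look inactive, and blinding and randomization would not reveal why. Real protein transfer remains quite plausible, but I am fairly sure this pilot cannot establish it.

I would hold the order and fund one small validation at the same dose and time point. Combine human tau staining with sensitive in situ hybridization for vector RNA in the same granule cells, using transduced entorhinal neurons as the positive control. Include animals given the GFP vector together with the toxic tau vector, so that the reporter experiences the same degeneration. If tau-positive granule cells lack vector RNA and GFP stays confined, commission the ranking. If they contain transcripts, change the model first.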